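How many substances are in one band? On a native activity gel, the enzyme SOD1 tagged with EGFP runs almost level with a mouse cell's own SOD1, because charge and shape count as well as mass. The tagged enzyme gets credit for both activities.

Likewise, cells making antibody Fab fragments sometimes secrete pairs of heavy chains that cannot bind antigen. These match real Fab in size and inflate its apparent yield. In each case, one measured property lets a second species pass for the expected one.

Exercise.

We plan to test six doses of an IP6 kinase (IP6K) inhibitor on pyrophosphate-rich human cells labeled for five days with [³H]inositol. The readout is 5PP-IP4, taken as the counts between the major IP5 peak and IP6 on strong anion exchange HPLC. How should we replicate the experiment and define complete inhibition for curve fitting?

Solution. Elution time alone defines this readout, so anything else in the window will behave like the host enzyme or the false Fab, supplying signal when the product is gone. A fully effective inhibitor could look partial.

Two particulars matter, though they are known from only one cell line. Complete IP6K loss strongly reduces the 5PP-IP4 peak but leaves an unidentified remnant, probably a co-eluting compound. It also raises a separate, earlier peak of I(2,3,4,5,6)P5 or its enantiomer.

Locate both peaks with standards, and collect fractions finely enough to integrate them separately. That won't remove the remnant, so include cells lacking every expected source of IP6K activity, with all expressed isoforms deleted and IP7 and IP8 undetectable. Run at least three experiments, dividing each peak by lipid counts and then by the untreated wild-type value. Use the knockout's level, instead of zero, as the expected floor of the curve.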